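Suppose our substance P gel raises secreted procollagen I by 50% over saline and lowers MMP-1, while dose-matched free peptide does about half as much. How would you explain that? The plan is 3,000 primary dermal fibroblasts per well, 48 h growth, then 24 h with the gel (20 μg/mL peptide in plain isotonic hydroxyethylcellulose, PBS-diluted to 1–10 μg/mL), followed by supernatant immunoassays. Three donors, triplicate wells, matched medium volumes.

More procollagen I with less MMP-1 indicates a shift towards matrix production. Free substance P produces the same pattern at about half the size, which suggests that the gel strengthens an existing peptide response. Matching the starting dose does not match exposure over 24 h, because substance P is cleaved by cell-surface and serum peptidases, can oxidise at its methionine, and adsorbs to plastic.

One alternative is that the vehicle damages membranes and releases stored protein. To explain the gel's advantage, leakage would have to supply extra procollagen equal to about a quarter of the saline group's output. However, hydroxyethylcellulose is a large, nonionic, hydrophilic polymer, and this isotonic formulation has no surfactant or preservative to disrupt membranes. Leakage would also tend to release MMP-1, while extensive cell loss would tend to lower both proteins. Membrane damage is therefore a poor explanation.

The polymer could also alter how the proteins reach the supernatant or behave in the assays, since the dilutions contain 5–50% of the original gel. Simple trapping or viscosity interference would probably push both readings down, however, whereas the result requires opposite changes that happen to mirror those caused by free peptide. A blank gel at matching dilutions would measure any such contribution, but it is unlikely to dominate.

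The likeliest explanation is that substance P drives the response in both arms, and that the gel keeps more intact peptide available by reducing losses during handling and incubation. Sustained release may contribute, although much less once the gel is well diluted. This would account for a procollagen rise of 50% against about 25%, together with greater MMP-1 suppression. The immunoassays alone do not establish that mechanism, and measuring intact peptide in both preparations at dosing and over the 24 h would test it directly.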